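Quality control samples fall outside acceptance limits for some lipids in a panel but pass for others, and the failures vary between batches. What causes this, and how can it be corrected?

The most likely cause is that the internal standards don't track every lipid equally well. Recovery, ion suppression and instrument response vary between batches, and lipids without a closely matched, co-eluting standard are corrected least well.

Plot each failing lipid's QC result, raw area and internal standard area against injection order for several batches. The pattern usually identifies the problem:

- Failures that share a standard or retention window suggest poor matching or suppression. Add at least one labelled standard per class before extraction, and try a fivefold dilution.
- A trend through the run suggests drift. Over several days, calibration slopes can move even with matched labelled standards, perhaps most for sphingolipids. Condition with five to ten matrix injections, calibrate with every plate and at least daily, and use the curve nearest each sample in time. Inject a pooled QC every eight to ten samples to check that the trend disappears.
- Scatter in weak peaks points to low signal or inconsistent integration. Inject more or schedule transitions, aiming for 12 to 15 points per peak. Very strong peaks may instead be saturating and need dilution.
- A whole class shifting in one batch suggests extraction or solubility differences, especially for triglycerides and cholesteryl esters. Standardise mixing, temperature and reconstitution, and fully redissolve stocks.
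- Occasional marginal failures may simply be chance. With 200 lipids that each pass 95% of the time, you'd expect about ten failures per QC, so set acceptance rules per lipid and investigate repeat offenders.

The quickest experiment is to compare six injections of one QC extract with six separately extracted aliquots. Similar scatter in both implicates the instrument or integration, while extra scatter between extracts implicates preparation. Reinject the first extract at the end alongside a fresh one to distinguish drift from degradation, and use single-use QC aliquots to avoid repeated thawing.

For existing data, correct only smooth drift, and verify the correction with QCs that weren't used to fit it. Keep the lipids that passed, and reinject or re-extract for those that failed. Any that persistently exceed about 20 to 30% CV should be flagged or excluded.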